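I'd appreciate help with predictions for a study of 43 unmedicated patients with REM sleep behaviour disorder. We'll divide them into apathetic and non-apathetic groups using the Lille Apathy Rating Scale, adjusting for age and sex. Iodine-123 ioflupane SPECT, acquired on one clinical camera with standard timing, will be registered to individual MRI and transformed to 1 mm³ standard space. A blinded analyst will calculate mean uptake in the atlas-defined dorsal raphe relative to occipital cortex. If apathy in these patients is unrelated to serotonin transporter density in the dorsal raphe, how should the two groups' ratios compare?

I picture an ioflupane molecule circulating after injection, entering the brain and repeatedly binding and releasing transporters for several hours. In the dorsal raphe it mostly finds serotonin transporters, with no antidepressant competing for them. In the substantia nigra it finds dopamine transporters. Standard timing gives it the same wait in both groups.

When it decays, the camera locates it only to roughly 10 mm, whatever the final voxel size. So I wonder whether nigral signal could masquerade as a raphe difference, since apathy might track dopamine loss. The nigra lies roughly 10 to 15 mm away, in the tail of that blur. If it supplied a tenth of the specific signal and differed by 20% between groups, the shift would be about 2%. With perhaps 20% variation between patients, I would need something over 10% to see a difference in 43 people.

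Closer tissue, including the periaqueductal grey, contributes more. However, the tracer there mostly binds serotonin transporters on raphe projections, and I see little reason to expect a large apathy-related change that spares the nucleus itself.

I therefore expect similar adjusted ratios in the two groups, differing mainly by sampling noise. I would describe the measurement as signal from the dorsal raphe region, because the camera cannot isolate the nucleus.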